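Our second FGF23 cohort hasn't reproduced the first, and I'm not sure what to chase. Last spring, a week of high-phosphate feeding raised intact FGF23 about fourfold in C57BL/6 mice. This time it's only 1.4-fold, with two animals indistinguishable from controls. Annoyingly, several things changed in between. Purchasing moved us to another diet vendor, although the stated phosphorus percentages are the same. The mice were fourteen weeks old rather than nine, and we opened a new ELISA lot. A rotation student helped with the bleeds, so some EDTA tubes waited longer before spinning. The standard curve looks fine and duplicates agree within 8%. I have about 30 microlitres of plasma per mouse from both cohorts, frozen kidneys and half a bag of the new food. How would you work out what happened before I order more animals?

My first suspect is the diet. Equal phosphorus percentages can hide different availability, since phytate and calcium phosphates deliver less than sodium or potassium salts, and extra calcium reduces absorption. Get both vendors' full formulations, including the control diets, and send your food for phosphorus and calcium analysis.

Meanwhile, rerun both cohorts together on one plate with the new ELISA lot, thawing once and diluting within the kit's range to spare plasma. If spring's fourfold rise shrinks, suspect the lot or storage and request old-lot reagents. If it holds, the kit is cleared. Compare absolute concentrations too, as higher controls also flatten a ratio.

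Next, blot the kidneys for NaPi-IIa and measure Cyp24a1 mRNA. A weaker response than in spring points to less phosphate exposure or age, whereas an equally strong one points to the plasma. Intact FGF23 can degrade before spinning, so check whether the two low animals were late tubes. A C-terminal assay, if volume allows, is less sensitive to that loss. Check their weights and collection times as well, since poor eating or fasting blunts the response.

I'd put age last, although older mice may respond differently. If it remains unresolved, pilot both diets and their controls in nine-week-old mice, collecting urine for phosphate and splitting each bleed between immediate and delayed spinning.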